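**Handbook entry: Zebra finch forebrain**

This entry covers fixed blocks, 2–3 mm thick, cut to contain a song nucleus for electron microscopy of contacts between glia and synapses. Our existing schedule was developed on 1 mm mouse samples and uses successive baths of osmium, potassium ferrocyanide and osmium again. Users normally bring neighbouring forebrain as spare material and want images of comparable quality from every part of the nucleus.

A hurried preparation can make glial contacts seem scarce wherever membranes are poorly stained. The 90-minute ferrocyanide bath used for small samples may undertreat the middle. Multiplying it by the square of the size increase ignores that ferrocyanide can leach osmium, beginning at exposed faces. Left for a very long time at room temperature, tissue can fall apart.

Safe timing varies between labs. Although damage is sometimes reported past about 12 hours, 2 mm brain blocks can do well with 17–22 hours at room temperature and another round of osmium. Knowledge of this stain loss rests on limited mouse work, so check it in finch.

1. **Look for a protocol validated for this tissue and size.** If one fits, follow every stage, since its timing may depend on its temperature, rinses and later osmium. If none fits, continue below.
2. **Osmicate spares and bisect one.** The middle must be stained, or poor penetration will be confused with insufficient ferrocyanide.
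3. **Run a time series in buffered 2.5% ferrocyanide at room temperature.** Try 1.5, 6, 12, 18 and 24 hours on full-sized spares. Finish them all alike, including the second osmium, so that only one variable changes.
4. **Monitor one by X-ray if you can.** Secure it in a sealed vial of the bath and image roughly each minute. After correcting for illumination and solution background, plot absorption by depth and time to locate metal loss.
5. **Log its height.** A 2% contraction in all directions makes tissue about 6% denser, which could mask that loss.
6. **Always compare outer and central electron micrographs.** Only these show membrane contrast. Faded margins, halos around vessels or a friable surface point to excess time, while indistinct central membranes point to too little.
7. **Use the earliest time that serves the whole nucleus.** Further soaking adds needless risk.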